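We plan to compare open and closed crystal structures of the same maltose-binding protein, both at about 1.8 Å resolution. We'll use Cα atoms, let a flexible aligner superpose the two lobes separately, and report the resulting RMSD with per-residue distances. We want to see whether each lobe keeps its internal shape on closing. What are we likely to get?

You will be measuring error after letting parts move on their own, which lowers it for almost any pair of objects. In homology searches this is harmful, because unrelated proteins with similar fragments start to resemble relatives. There, one keeps the matches and rescores them with a single rigid superposition.

Your RMSD will fall too, and the difference in overall arrangement will disappear from it. But both structures are the same protein, so there is no decoy to admit, and your question concerns only shape within each lobe. Moving a lobe as a unit cannot change that shape.

Since this protein closes mainly about a hinge, expect a small RMSD, with any local changes showing as peaks in the per-residue distances. Go ahead and report the flexible superposition as planned.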